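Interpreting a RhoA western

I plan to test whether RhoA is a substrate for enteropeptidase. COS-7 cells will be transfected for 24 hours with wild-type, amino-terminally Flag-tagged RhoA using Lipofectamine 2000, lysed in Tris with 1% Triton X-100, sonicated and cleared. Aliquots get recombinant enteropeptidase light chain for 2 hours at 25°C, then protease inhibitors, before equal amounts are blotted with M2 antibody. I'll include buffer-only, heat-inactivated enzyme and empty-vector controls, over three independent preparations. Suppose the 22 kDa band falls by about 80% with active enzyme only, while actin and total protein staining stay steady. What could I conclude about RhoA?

Enteropeptidase cuts after the lysine in Asp-Asp-Asp-Asp-Lys, and the Flag sequence, DYKDDDDK, ends in exactly that motif. Your construct therefore carries the enzyme's preferred site between the M2 epitope and RhoA. Cutting there releases a peptide of about 1 kDa that runs off the gel, leaving RhoA invisible to M2 even if it is otherwise intact.

An 80% loss is thus what you would expect from tag removal alone. The buffer and heat-inactivated controls show that active enzyme is required, and steady actin and total protein argue against general digestion, but none of them locates the cut.

You could conclude that the fusion loses its Flag epitope, but nothing about whether RhoA itself is a substrate. Reprobe with an antibody against RhoA. An undiminished band roughly 1 kDa smaller, close to endogenous RhoA, would indicate simple tag removal, whereas loss of that band or smaller fragments would suggest internal cleavage. For a clean test, digest untagged RhoA and use Flag-RhoA as the positive control for enzyme activity.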